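Someone staining nematode larvae would naturally assume that one cuticle digestion time suits every strain. For unknown reasons, it doesn't. A borrowed time can leave one strain sealed against antibody, and falsely negative, while another falls apart. Each tube must be monitored, because a standard opening treatment doesn't ensure a standard degree of opening.

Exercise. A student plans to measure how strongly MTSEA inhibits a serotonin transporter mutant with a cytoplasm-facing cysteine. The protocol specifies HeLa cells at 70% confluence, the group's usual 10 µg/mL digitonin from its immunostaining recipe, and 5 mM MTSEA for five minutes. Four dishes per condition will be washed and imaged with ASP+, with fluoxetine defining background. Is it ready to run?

Solution. Entry to the target depends on a setting inherited from another job, and if that setting is too mild, part of the target will silently escape. Digitonin dose matches digestion time, the membrane matches the cuticle, and persistent binding matches absent staining. Inhibition will come out too low, suggesting that modified transporter still works. Fragmentation tells the worm stainer when to stop, but here the stopping point needs a binding measurement.

The plan therefore needs a pilot. At this detergent dose, millimolar MTSEA can give under half of its full effect, although it is nominally permeant. Titrate the reagent at digitonin doses extending from zero past 25 µg/mL, normalizing within each dose. Around 25 µg/mL, check that cells given digitonin alone keep somewhat over half of the ASP+ signal of detergent-free cells, confined to the membrane. Run the experiment at the lowest dose that keeps binding and no longer limits inhibition.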